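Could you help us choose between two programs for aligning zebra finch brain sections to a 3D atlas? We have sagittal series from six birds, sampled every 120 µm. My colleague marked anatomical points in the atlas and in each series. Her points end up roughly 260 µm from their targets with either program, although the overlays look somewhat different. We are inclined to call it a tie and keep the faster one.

Both scores contain your colleague's marking error, which may be large enough to hide a real difference. Further rounds of marking won't expose her consistent mistakes, so spend her time on images with a known answer.

1. Reslice the finch atlas every 120 µm at a realistic tilt. Apply random rotations, shifts, contrast changes and warps drawn from both programs' real registrations. Keep the true section-to-atlas mapping, G.
2. Run each program as usual, including its angle and plane search, to obtain its mapping, T.
3. Ask her to locate about 20 well-spread atlas landmarks in the unregistered stack, without hints about sections or results.
4. Call each landmark a, its true stack position s, and her click h. Report |G(h) − a| for her, |T(s) − G(s)| for each program, and |T(h) − a| for the two together.

If she alone misses by around 260 µm, your tie probably reflects her limit. Let the programs' separate errors and the real overlays guide your choice, remembering that the simulation omits tears and differences between birds.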